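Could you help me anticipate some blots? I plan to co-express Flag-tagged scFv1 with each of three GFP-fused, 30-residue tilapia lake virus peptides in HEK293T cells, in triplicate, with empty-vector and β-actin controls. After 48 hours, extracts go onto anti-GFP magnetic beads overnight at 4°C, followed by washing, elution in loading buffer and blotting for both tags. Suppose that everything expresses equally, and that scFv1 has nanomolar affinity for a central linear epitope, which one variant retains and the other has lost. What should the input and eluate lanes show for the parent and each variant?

The Flag signal starts with scFv1 made, presumably, in the cytosol, where its disulfides form poorly. Some could misfold and be left in the pellet when you clear the extract. That would reduce recovery with every bait, but erasing the pattern would require almost no functional scFv1 to remain. The overnight incubation also allows binding after lysis, so a soluble, active fraction should suffice.

GFP could in principle hide the epitope or contribute binding of its own. However, the middle of a 30-residue extension is likely to be flexible and exposed, and all three baits carry the same GFP, so a variant-specific distortion is unlikely.

The beads then collect the GFP fusions, leaving unbound scFv1 in the supernatant. Some bound scFv1 will escape during washing, but nanomolar complexes usually survive brief, cold washes, helped by rebinding on the beads. Loading buffer releases both partners. Any antibody light chain shed from the beads could run near scFv1, but would also appear in your empty-vector lanes.

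I would expect all three inputs to show equal Flag bands at roughly 28 kDa, equal GFP bands at roughly 30 kDa and even β-actin. All three eluates should contain similar amounts of GFP fusion. Flag-scFv1 should appear clearly, at similar strength, with the parent and the epitope-retaining variant, and be absent or at background with the variant that lost the epitope. Empty-vector eluates should lack specific Flag signal, and actin should be essentially absent from every eluate.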